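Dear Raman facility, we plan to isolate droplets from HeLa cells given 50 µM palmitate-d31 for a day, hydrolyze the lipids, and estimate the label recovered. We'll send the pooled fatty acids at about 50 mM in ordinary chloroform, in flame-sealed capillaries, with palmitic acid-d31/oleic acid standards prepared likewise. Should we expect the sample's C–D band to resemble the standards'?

Evaporation is the first concern with chloroform, but sealed capillaries prevent it.

You are comparing material from cells with a two-component imitation, which can mislead when neighboring chains pack differently in the two. Intact palmitate-loaded droplets have an ordered band that dried blends of these acids don't reproduce, probably because the blends mix incompletely. For those, we would suggest DPPC-d62/DOPC references.

Such a mismatch needs chains packed against one another, and yours will be dissolved. Whatever order the droplets had will be gone, and neither sample nor standard will contain separate lipid phases. Both will present labeled free fatty acid surrounded by solvent, so expect closely similar shapes, with area proportional to label concentration. Please send the standards you describe.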